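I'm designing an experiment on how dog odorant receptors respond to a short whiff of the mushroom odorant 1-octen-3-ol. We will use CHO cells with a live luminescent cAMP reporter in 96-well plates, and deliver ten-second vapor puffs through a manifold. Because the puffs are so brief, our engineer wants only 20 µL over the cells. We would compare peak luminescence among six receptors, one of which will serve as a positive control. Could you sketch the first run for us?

Use the first run to find out whether you can afford that shallow layer. In HEK293T cells with GloSensor, odorant vapor peaks at 20 µL are only about a third of those at 50 µL, despite the shorter route to the cells. I would ordinarily start your CHO cells at 50 µL too. Ten-second puffs give you a real reason to want less, so make a direct comparison before committing.

1. Seed one plate with cells expressing your positive-control receptor, and load the reporter identically throughout.
2. Assign replicate wells to 20 µL and to 50 µL. Give each group its own clean-air blanks at the matching volume, and equilibrate them all for the same time.
3. Reserve parallel wells for forskolin added straight into the medium. Allow for the addition, so that they finish at 20 and 50 µL with the same final forskolin concentration. This raises cAMP without involving the receptor or the manifold.
4. Deliver identical puffs to the odorant wells, dose the forskolin wells, and record until the responses have peaked.
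5. Subtract the appropriate blank at every time point. For each stimulus, divide the peak at 20 µL by the peak at 50 µL.

Whichever volume you adopt, all six receptors and their blanks must share it. Otherwise a receptor may look insensitive merely because its wells held less liquid.

The two ratios tell you how to proceed. If the vapor and forskolin responses both drop at 20 µL, suspect the cells or the reporter, and run the panel at 50 µL. If only the vapor response drops, look into delivery or the receptor, and stay at 50 µL in the meantime. If the vapor response holds up, give your engineer the go-ahead for 20 µL across the panel.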